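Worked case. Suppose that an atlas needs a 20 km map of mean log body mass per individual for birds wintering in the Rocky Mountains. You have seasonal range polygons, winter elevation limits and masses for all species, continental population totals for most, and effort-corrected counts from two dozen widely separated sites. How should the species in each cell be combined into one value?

Solution. Polygons that put valley birds on summits are the obvious hazard, but the elevation limits let you trim them.

The harder matter is that the target is a weighted mean whose weights are unknown almost everywhere. Any substitute brings its own error, and pays off only if it removes a larger bias. That bias is small when frequency and value are unrelated, as local abundance and mass nearly are in North American winter birds. Dividing the continental totals by range area would therefore correct little, and would probably let locally scarce species control cells, obscuring where heavy birds really predominate.

Begin with equal weights, which usually reproduce individual-based means as well or better. For a cell with S species of log mass t, map Σt/S, retaining species without totals. At the count sites, test whether log abundance relates to t, calculate Σnt/Σn from the counts n, and regress mapped on observed values. Report R² and slope, and switch to abundance weights only if they validate better on identical species.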